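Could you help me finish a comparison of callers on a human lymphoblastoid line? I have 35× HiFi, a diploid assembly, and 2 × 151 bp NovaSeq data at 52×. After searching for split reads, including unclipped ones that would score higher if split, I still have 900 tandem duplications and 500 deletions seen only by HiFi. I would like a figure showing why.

Calls like these arise when the junction looks like reference sequence, when few accurate short reads cross it, or both. Assuming the former would mislead you, since around three quarters of unsupported duplications, and a large minority of deletions, can be expected to have distinguishable junctions.

Give your figure two axes, both measured on trustworthy alleles. Keep calls at least 4 kb apart and build haplotype consensuses extending 2 kb each side. Each needs a single correctly sized variant, at least three closely agreeing spanning reads, and no leftover differences.

On the horizontal axis, plot the fraction of 151-base breakpoint-spanning windows that score higher against the variant-edited reference than the unedited one. Mark below 0.3 as low and 0.5 upward as high.

On the vertical axis, plot NovaSeq reads crossing the consensus breakpoint with no mismatch or indel. Regional depth would conceal the shortage. Overlay supported calls as your baseline.

High fractions with under five reads suggest poor sequencing, and should recover in reads simulated from your assembly. If both axes are high, inspect alignment and caller thresholds. Report class percentages separately for deletions and duplications, noting that they cover isolated variants and cannot separate dropout, base errors and mismapping.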